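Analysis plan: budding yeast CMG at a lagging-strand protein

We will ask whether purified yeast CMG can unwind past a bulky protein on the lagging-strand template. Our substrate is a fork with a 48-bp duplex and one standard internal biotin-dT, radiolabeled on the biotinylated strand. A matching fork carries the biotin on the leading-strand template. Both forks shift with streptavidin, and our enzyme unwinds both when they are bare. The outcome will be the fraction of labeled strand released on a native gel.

CMG will be loaded before the obstacle is attached. Yield depends on loading as well as translocation, and coating such a short fork beforehand can cost about half the product even when bypass is efficient. Crowding during loading is the likely explanation, although it is inferred only from order of addition.

We will also replace streptavidin with traptavidin. Streptavidin leaves standard biotin-dT in duplex DNA unaided, which could be mistaken for removal by CMG. It stays on single strands, so retention must be tested on the annealed fork.

1. We will challenge traptavidin-bound fork with free biotin for 10 minutes at 30°C without helicase. Substantial loss will prompt a switch to a PEG4 spacer.
2. We will incubate 5 nM bare fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C.
3. We will add excess traptavidin under saturating conditions established by a pilot gel shift, trying 5–10 minutes initially.
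4. We will add 2.5 mM ATP with excess free biotin and incubate for 10 minutes at 30°C.
5. We will quench with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, then run unheated samples on a native gel.

Traptavidin-first and traptavidin-free reactions will run alongside. The primary measure will be the CMG-first unwound fraction divided by the traptavidin-free fraction. Inhibition confined to the traptavidin-first reaction will be classed as a loading defect.

A conclusion of bypass will require that the released strand still carries traptavidin, that the shifted fraction is equal with and without free biotin, and that the leading-strand obstacle strongly inhibits unwinding.

Because endpoints can conceal pauses, we will also collect single-turnover time courses, adding single-stranded competitor with ATP. Before calling any delay steric, we will compare duplex melting with and without the protein to check for stabilization.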